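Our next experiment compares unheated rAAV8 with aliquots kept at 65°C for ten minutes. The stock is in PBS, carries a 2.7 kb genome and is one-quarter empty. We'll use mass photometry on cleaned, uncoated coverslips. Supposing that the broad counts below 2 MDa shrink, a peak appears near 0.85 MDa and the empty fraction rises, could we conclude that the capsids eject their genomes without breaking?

Each half of that claim relies on a reference that the treatment can move. A falling background can conceal new signal, and a shrinking total can make an unchanged population seem to grow.

Your background comes with the capsids themselves, probably from their short-lived contacts with the glass. Heating past about 60°C makes them stay put, so the broad counts can decline even while shells break. Meanwhile, full capsids may aggregate or disintegrate faster than the empties you started with. Rupture could therefore give all three observations, and you would mistake it for tidy ejection.

Fewer low-mass counts would not establish that the shells survive, and a capsid-free blank cannot rescue that reading. Retain the negative masses, and check whether the spread from −2 to 0 MDa fades along with capsid unbinding. Look for fragments separately, by sedimentation velocity at 230 and 260 nm. Digest an aliquot with nuclease, which should abolish the 0.85 MDa peak if it is free DNA. Finally, count empties and fulls against a pBR322 spike on APTES-coated glass, and claim new empties only if they increase relative to that standard.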